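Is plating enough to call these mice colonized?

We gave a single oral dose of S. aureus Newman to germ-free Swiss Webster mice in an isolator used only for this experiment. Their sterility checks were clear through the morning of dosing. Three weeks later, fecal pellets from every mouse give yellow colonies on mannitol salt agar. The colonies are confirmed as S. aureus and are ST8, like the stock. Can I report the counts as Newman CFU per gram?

Yes, you can. A matching sequence type becomes misleading when the animals could have had S. aureus before you dosed them. Conventional mice from a vendor sometimes carry their own strain, which can be ST8 and may keep the incoming strain from establishing. Their plates look like success even when the inoculum has gone, so those experiments need baseline screening of each shipment and typing finer than MLST.

Your mice were verified germ-free up to dosing, and Newman is the only organism you introduced into the isolator. There was no resident population to confuse it with. Sequencing spa or whole genomes would add nothing useful to the attribution.

Go ahead with the ordinary calculation. Divide the colony count by the volume plated, multiply by the dilution factor and the total suspension volume, and divide by the pellet mass in grams. Report the value for each mouse, the proportion positive, and your detection limit. Mention the sterility checks in the methods, and continue your routine monitoring of the isolator.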